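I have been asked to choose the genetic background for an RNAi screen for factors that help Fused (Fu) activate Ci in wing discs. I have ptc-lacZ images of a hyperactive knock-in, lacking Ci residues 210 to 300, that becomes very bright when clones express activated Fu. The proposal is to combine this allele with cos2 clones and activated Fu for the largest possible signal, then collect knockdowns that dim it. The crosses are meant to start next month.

The screen only makes sense if Fu raises activity in the chosen background, so I need the sign of that effect first.

I start by mapping the deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382. It takes out S218 and S286/T294. It is tempting to trust the surviving sites, given those bright clones, but those cells had Cos2, which probably helps Fu use an incomplete set. Without Cos2, I should expect Fu to stimulate intact Ci strongly while lowering this variant's activity, perhaps by a third or more, or leaving it unchanged. Hyperactivity is no protection, since one deletion can both relieve inhibition and remove activating sites. Knocking down a real Fu helper could then do nothing or even brighten the clones, and I would discard it.

So I will run a pilot. Each knock-in will be the sole Ci source, with dose-matched wild type in every background. I will measure Fu-independent activity in cos2 clones and in discs without Fu kinase activity, since the deletion may already be near its ceiling in the clones. Then I will make smo and smo cos2 clones, each with and without activated Fu. Activity is clone intensity divided by border intensity in wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it, tested two-sided.

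Wild type must rise without Cos2, or I cannot trust the kinase there. Full-length Ci staining will reveal changes in abundance. I will also score anterior Engrailed, which can repress ci and is informative when ptc-lacZ saturates. Before calling anything unresponsive, I will compare its border with and without Fu kinase activity.

The reversal has thin support, from membrane-tethered Fu with unmatched smo baselines, so my pilot matters. Blaming a particular site would take point mutants, and I will not extrapolate to normal border signaling or Gli. Provisionally, I will recommend either intact Ci without Cos2 or the deletion with Cos2.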